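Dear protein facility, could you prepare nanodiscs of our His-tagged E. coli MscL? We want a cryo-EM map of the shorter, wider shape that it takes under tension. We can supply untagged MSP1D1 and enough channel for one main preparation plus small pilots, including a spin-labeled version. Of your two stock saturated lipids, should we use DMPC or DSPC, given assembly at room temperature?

The natural way to choose is to match bilayer thickness to the protein. But that applies a measurement made on a practically endless sheet to a sliver with a rim. At that scale, the container can influence a material's state as much as its chemistry does.

With MSP1D1 as the container, the apparent match, DMPC, leaves MscL closed, so your only large preparation would go on the wrong state. DSPC, although thicker in bulk, favors expanded channels whose membrane span is roughly a third shorter. This couldn't be deduced from confinement alone, and the suggestion that its discs are underfilled and taut remains a hypothesis.

We recommend DSPC, kept far below its 55 °C melting temperature throughout assembly. We would solubilize it in 20 mM cholate with 0.05% DDM and combine channel, scaffold and lipid at about 1:1:80. After 40 minutes on the bench, the mixture would go onto adsorbent beads overnight at 4 °C, followed by nickel purification.

Please send the labeled protein first. We will make DSPC and DOPC pilots for DEER spectroscopy, and commit the main batch once the DSPC distances are consistently the further from the closed model.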